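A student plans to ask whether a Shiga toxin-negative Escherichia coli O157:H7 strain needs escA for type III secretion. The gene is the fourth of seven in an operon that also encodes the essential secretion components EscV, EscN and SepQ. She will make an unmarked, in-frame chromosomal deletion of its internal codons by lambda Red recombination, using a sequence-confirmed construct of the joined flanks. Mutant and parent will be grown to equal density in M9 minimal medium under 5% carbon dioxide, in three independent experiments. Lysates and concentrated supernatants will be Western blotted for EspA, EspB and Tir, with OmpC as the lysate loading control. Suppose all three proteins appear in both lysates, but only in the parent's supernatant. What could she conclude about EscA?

Let's follow the proteins. We find EspA, EspB and Tir in both lysates, so the mutant still makes them, but only the parent gets them outside. That places the defect at export.

Could we have broken a neighbouring gene instead? EscV, EscN and SepQ are essential, so losing any of them would look the same. But our deletion is unmarked and in frame, leaving no cassette or frameshift to interrupt transcription or translation downstream. We would need to have removed an important internal regulatory element, or picked up an unrelated mutation that abolishes secretion while sparing expression. Both are possible, but unlikely with this design.

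Could the parent's supernatant simply reflect lysis? We would need the parent to lyse substantially while the mutant, grown to the same density, released nothing detectable. That is a poor explanation under conditions that induce secretion.

So she can reasonably conclude that EscA is required for detectable type III secretion of both the translocators EspA and EspB and the effector Tir under these conditions, and is dispensable for their production. Restoring escA on a plasmid would be the usual confirmation, and we would expect it to rescue secretion. We cannot yet say whether EscA is a structural component or assists assembly.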